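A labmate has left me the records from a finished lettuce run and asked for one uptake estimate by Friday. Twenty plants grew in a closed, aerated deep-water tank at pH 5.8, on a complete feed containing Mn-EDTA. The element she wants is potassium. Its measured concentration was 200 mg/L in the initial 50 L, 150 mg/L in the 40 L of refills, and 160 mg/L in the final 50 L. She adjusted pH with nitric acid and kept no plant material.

With no tissue, can I trust disappearance from the water as uptake? I would hesitate if she wanted manganese. For that element, anything from none to over half of the depleted amount can be missing from the plants, roots included, despite chelation and pH 5.8. I would need dry masses and tissue concentrations, or else I could offer only an undiscounted upper bound.

But she wants potassium. It stays dissolved under these conditions, and like most nutrients its budget normally closes within about 10%. Ordinary subtraction is appropriate.

The starting solution supplied 50 L × 200 mg/L = 10,000 mg. Refills added 40 L × 150 mg/L = 6,000 mg. Nitric acid contributed no potassium, so the total input was 16,000 mg.

At the end, the tank held 50 L × 160 mg/L = 8,000 mg. That leaves 8,000 mg taken up by twenty plants.

I'll tell her that potassium uptake, estimated from solution depletion, was about 8 g for the tank, or 400 mg per plant.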